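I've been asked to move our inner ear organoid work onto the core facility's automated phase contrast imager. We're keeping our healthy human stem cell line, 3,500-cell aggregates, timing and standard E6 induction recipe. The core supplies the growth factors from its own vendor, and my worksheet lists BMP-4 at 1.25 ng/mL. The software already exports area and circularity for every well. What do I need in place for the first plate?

A different vendor means my BMP-4 dose could be far off, since potency varies between preparations. I'll run zero plus doublings from 0.625 to 20 ng/mL. Area and circularity won't reliably identify the right dose, so I need the raw day 3 images. I'll measure outer epithelial thickness at three spots on about ten aggregates per dose and keep the dose averaging nearest 36 µm (SD about 6). More BMP-4 thins the layer. Experience elsewhere is mixed, so I'll check my pick with otic markers around day 21.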